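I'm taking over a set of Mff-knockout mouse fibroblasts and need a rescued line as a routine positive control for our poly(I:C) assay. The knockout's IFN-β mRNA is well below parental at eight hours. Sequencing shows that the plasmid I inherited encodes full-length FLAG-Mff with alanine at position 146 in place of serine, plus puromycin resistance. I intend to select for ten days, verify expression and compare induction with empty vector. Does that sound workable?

Selecting a line and verifying expression is the standard route, and its weakness with wild-type Mff is that the protein can become overphosphorylated at its AMPK site and stop supporting interferon induction. Your construct has alanine at that very site, so it cannot be phosphorylated there. Proceed as you intended.

Transfect the knockout with your plasmid or an equal amount of empty vector, and prepare a parental vector pool as well. Select them together, confirm Mff by blot and freeze early stocks. Then transfect well-fed cells with low-molecular-weight poly(I:C) at 1 µg/mL and measure IFN-β mRNA after eight hours, with unstimulated wells for every pool. Accept the line if induction reproducibly exceeds the vector knockout and mitochondrial MAVS staining turns punctate.

The mitochondria may remain elongated, which is expected with this protein and is no reason to reject the line. It also largely escapes regulation by AMPK, but that does not hinder its use as a positive control for induction.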